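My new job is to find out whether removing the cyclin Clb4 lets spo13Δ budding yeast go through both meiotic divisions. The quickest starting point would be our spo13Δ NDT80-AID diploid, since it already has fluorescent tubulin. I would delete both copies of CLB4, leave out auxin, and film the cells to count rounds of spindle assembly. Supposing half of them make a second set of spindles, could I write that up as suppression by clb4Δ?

Ndt80 with an uninduced degron is about ten times scarcer than normal, TIR1 or no TIR1, and the tag alone brings back the second division in about half of spo13Δ cells. My imagined result is therefore just what I should expect if deleting CLB4 did nothing. The tagged wild type would give me no warning, since its meiosis is nearly normal.

I have to think of the proposed strain as a triple mutant. Filming its tagged parent too would tell me what clb4Δ does in that background, but sharing the tag doesn't cancel it, and I've been asked whether clb4Δ is enough by itself.

So I'll make spo13Δ and spo13Δ clb4Δ with native NDT80 and the same tubulin marker, and film them beside the two tagged strains. I'll collect stage-matched extracts without auxin and probe for Ndt80 itself, because anti-AID would leave the reference lanes blank.

An increase confined to the tagged pair will go down as a joint effect. I'll write "clb4Δ suppresses spo13Δ" only if second spindles return in the untagged double mutant.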